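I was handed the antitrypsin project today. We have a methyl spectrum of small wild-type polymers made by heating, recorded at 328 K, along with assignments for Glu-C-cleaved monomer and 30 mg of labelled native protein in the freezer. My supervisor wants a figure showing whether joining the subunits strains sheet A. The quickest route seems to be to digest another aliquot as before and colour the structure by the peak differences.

That route could manufacture apparent strain. Glu-C leaves the inserted strand four residues short, moving methyls at the foot of sheet A by up to 0.3 ppm. I need chymotrypsin's P1–P1′ cut, even though covalent complex will consume much of my stock. After a pilot, I'll incubate enzyme and antitrypsin at 1:1.5 by moles overnight at 37 °C, add inhibitors, and isolate free cleaved monomer by anion exchange. Then I'll record it in the polymer's buffer at 328 K. Any difference found only against Glu-C material comes from strand length.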